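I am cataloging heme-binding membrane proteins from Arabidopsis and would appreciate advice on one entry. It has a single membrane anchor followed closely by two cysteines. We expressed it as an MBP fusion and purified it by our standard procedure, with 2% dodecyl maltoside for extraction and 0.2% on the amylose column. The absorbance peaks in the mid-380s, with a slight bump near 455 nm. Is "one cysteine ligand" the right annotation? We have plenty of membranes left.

The bump near 455 nm catches my attention, because it lies where heme with two thiolate ligands absorbs. Detergent can partly dismantle such a site while leaving the heme on the protein, so your annotation could be one cysteine short.

Thaw one batch of membranes and process half as before. For the remainder, substitute freshly prepared Triton X-100 at 1% during extraction and 0.1% in all column buffers. Use the corresponding elution buffer as each blank, then overlay the traces.

If the bump grows into a distinct peak near 450 nm, partnered by one near 370 nm, provisionally enter two thiolates. Then prepare each cysteine mutant alongside the wild type in Triton, looking for loss of that shape. If nothing changes, one thiolate remains plausible, provided gel filtration shows that the heme travels with the protein. Either assignment needs EPR confirmation.

List both detergents and their spectra in the catalog. There is too little evidence to assume Triton suits every protein, and coordination in the plant membrane remains a separate question.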